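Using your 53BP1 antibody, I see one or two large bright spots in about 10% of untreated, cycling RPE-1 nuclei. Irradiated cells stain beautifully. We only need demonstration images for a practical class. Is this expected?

Yes, this is expected. One or two large, bright spots in about 10% of cycling RPE-1 nuclei is the typical appearance of 53BP1 nuclear bodies. They form in G1 around DNA that was left incompletely replicated or damaged in the previous cycle, and mostly disappear during S phase. With your irradiated cells staining well, there is no reason to change the protocol.

For the class images, I would do the following:

1. Pair untreated cells with cells fixed 30 to 60 minutes after 1 to 2 Gy, which gives plenty of distinct foci. If you have a spare coverslip, a 24 hour sample shows recovery nicely.
2. Set the exposure on the irradiated sample and keep the same acquisition and display settings throughout, so the comparison is fair.
3. Take several fields per condition at 40x or 63x with DAPI, and keep a few nuclei with bodies in view. Students can then compare the occasional large body with the many smaller foci induced by radiation.

If students will be counting, have them score nuclei with more than five foci as positive, which keeps the bodies from inflating the untreated result. A suitable caption would be: "Some untreated cells contain one or two 53BP1 nuclear bodies, which mark DNA lesions inherited from the previous cell cycle."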